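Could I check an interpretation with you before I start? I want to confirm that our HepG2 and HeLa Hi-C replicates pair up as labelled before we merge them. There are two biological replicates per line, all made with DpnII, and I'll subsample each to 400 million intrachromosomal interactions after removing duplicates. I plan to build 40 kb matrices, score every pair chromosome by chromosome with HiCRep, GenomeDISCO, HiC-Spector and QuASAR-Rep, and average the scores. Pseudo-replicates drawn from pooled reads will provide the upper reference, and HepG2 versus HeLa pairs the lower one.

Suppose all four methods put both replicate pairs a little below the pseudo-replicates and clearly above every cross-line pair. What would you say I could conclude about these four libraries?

Let's suppose we merge these libraries and later find that the pairing was wrong, even though both references behaved. Which step could have fooled us?

We might start with the 40 kb bins, since every score shares that choice. Bins that are too fine leave mostly counting noise, while very coarse ones blur differences between lines. But 400 million intrachromosomal interactions over roughly 75,000 bins gives about 5,000 contacts per bin, which is ample for the shorter-range structure, and 40 kb preserves domains and compartments. More decisively, either failure would squeeze replicate and cross-line scores together, and we are supposing a clear gap. Bin size could shift the numbers, but it is very unlikely to create the wrong pairing in all four methods. Matching the depth and enzyme removes two other ways of getting a false separation.

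Next we could ask whether the scores are seeing karyotype, since both lines are aneuploid and rearranged. Copy number and translocations probably do contribute. That would matter if we were claiming differences in folding, but for matching samples they are useful fingerprints.

Finally, what can relative similarity never see? If both HepG2 labels had been exchanged with both HeLa labels, we would get the same pattern. That requires a consistent error across the whole set, which nothing here suggests, and even then we would merge the right pairs. A single swap between lines, the error we are checking for, would make a supposed cross-line pair score above the labelled replicates.

So we can conclude that the four libraries pair up as labelled, that each pair is reproducible at 40 kb, and that merging within each line is justified. Falling a little below the pseudo-replicates is just what we expect, because those differ only by sampling, whereas biological replicates also carry culture and preparation differences.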